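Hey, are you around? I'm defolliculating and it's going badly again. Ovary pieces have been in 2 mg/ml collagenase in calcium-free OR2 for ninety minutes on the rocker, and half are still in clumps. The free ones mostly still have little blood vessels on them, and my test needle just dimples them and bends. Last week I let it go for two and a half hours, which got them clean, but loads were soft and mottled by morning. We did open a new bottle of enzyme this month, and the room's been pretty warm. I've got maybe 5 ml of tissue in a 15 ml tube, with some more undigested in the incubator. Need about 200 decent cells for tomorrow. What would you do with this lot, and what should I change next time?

I'd stop this lot now, peel the best cells by hand, and start a small fresh digest as backup. Your tube is probably overloaded, so the outer cells overdigest while the clumps barely see enzyme. The vessels and bent needle mean the follicle layer is still on.

1. Wash five or six times in calcium-free OR2, then move the cells into ND96 or Barth's with calcium and antibiotic.
2. Pick firm, evenly pigmented stage V and VI cells and peel them with two pairs of fine forceps. If the layer clings, a few minutes in medium with an extra 100 mM sucrose shrinks the cell away from it. Return them to normal medium promptly.
3. Meanwhile, tease 1 to 2 ml of your spare ovary into clumps of five to ten cells and rinse until clear. Rock it in 10 ml of fresh 2 mg/ml collagenase at 18 to 20 °C, with the tube on its side.
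4. Check a sample every ten minutes from 40 minutes onward. Stop when most are free and about half are bare, then wash as above. Gentle swirling and pipetting with a wide, polished tip will strip more.
5. Keep about 300 cells, well spaced, at 16 to 18 °C overnight, and sort again before injecting. Use a fresh needle, since that one is probably blunt.

Next time, keep those smaller clumps and proportions, and swap in fresh enzyme if it's still slow at an hour. The warm room probably added to last week's damage, so put the rocker in the incubator if it fits. Collagenase lots also vary, so check that the new bottle is the same type and try 1, 2 and 3 mg/ml side by side.

Leave a few undigested cells in a dish tonight too. If those also go soft and mottled, the ovary or storage medium is at fault, and I'd make fresh medium and use another frog.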